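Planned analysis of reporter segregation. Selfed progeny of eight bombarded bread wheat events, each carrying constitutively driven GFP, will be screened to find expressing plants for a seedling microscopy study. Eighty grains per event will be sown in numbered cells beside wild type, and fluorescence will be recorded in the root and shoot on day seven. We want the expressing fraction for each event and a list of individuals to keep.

The counts will be used as recorded. Screens of bombarded wheat can overstate the number of expressing plants when the score comes from endosperm, since bright grains sometimes yield dark seedlings. Here each score comes from the seedling itself, so no inference between tissues is involved. For each event, we will report fluorescent seedlings over seedlings examined, with a binomial 95% interval, and test the counts against 3:1. A fit will be read as consistent with one locus expressing in seedlings. Individuals clearly brighter than wild type will be kept for microscopy.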